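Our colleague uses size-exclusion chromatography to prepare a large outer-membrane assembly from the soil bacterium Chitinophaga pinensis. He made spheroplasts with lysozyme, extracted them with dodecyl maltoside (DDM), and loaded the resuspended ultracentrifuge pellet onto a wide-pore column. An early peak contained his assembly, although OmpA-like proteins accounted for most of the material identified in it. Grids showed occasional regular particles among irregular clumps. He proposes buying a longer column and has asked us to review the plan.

A longer column is unlikely to solve this. The OmpA-like proteins are probably bound to peptidoglycan fragments that survived treatment of the whole cells, since spheroplast formation does not require complete digestion. A column sees each loaded fragment as one large particle, just as a centrifuge does. The fragments need to be broken down before loading, and they should be easier to reach after detergent extraction.

He should start with washed, untreated cells and lyse them for 45 minutes on ice in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂, 1% DDM, nuclease and protease inhibitors. After a 25-minute clarification at 10,000 × g and 4 °C, he should centrifuge the extract for 40 minutes at 140,000 × g and 12 °C.

The decisive change comes next. That pellet should be thoroughly resuspended in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA and protease inhibitors, with lysozyme at 0.5 mg/mL, and warmed to 37 °C for 15 minutes. Another identical high-speed spin should recover the assembly and leave the untethered proteins behind.

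He can then resuspend the pellet in his detergent-containing running buffer and use the existing column. If he needs a density separation, he can instead use 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA with 30% (w/v) CsCl, spinning at 215,000 × g for 17 hours in a small swinging-bucket rotor. Those fractions must be diluted in buffer with 500 mM NaCl and 0.5% DDM, pelleted and resuspended.

The evidence for late digestion is qualitative and comes from gradient work in a single species. He should therefore divide one harvest between the two orders and compare the early peaks by gel, mass spectrometry and negative stain. Peak height alone would mislead him, because a cleaner preparation may give a smaller peak.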